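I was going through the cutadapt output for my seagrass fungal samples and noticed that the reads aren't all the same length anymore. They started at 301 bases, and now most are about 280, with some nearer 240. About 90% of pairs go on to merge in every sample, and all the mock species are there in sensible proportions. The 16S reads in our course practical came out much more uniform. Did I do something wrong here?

No, this is what you should expect, assuming these are ITS amplicons. With about 90% of pairs merging and the mock looking right, your trimming is doing its job.

The sequencer reads 301 bases regardless of how long the fragment is. Cutadapt then removes the primer, about 20 bases, from the start, which gives your reads of about 280. When the insert is shorter than that, the read runs through into the opposite primer and adapter. Cutadapt removes those too, so your reads near 240 come from fungi with a shorter ITS region.

ITS length varies a lot among fungi, whereas the commonly used 16S regions vary little, which is why the reads in your practical looked so uniform.

Carry on with the analysis, and keep that length variation. If you are borrowing the course script, leave out any fixed truncation (truncLen in DADA2) or narrow length window after merging, since both can discard real fungi. Next, remove chimeras and assign taxonomy against UNITE. Its all eukaryote release is useful here because it helps you recognise seagrass and other nonfungal reads.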